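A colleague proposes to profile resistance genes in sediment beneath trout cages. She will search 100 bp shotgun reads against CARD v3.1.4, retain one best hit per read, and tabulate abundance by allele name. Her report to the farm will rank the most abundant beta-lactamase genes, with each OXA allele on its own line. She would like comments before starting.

The search is a reasonable start, but the ranking should not come straight from its labels. With this release, reads can go mostly to OXA-140, OXA-33 and OXA-31 while their assembly gives OXA-4. Her table could show three moderately abundant genes in place of one abundant gene, whose own name would be far down the list.

The most useful addition is an alignment of her top-hit references with their families, showing length as well as identity. OXA-140 and OXA-33 are 705 and 768 bp copies of the 831 bp OXA-4. She should trace each such entry to every full-length allele containing it. Similar references in other families deserve inspection, although they may prove harmless.

She should then assemble each sediment sample and compare complete genes with the references, reading the reference coverage and runner-up matches. This is a practical way to reach an allele name, without being a guarantee of better accuracy. A second read search that keeps ties will reveal how many labels are interchangeable, but cannot choose among them.

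Where assembly falls short, I would want evidence before letting tracing supply the name. She should simulate 100 bp reads from full-length OXA-4 and from each near relative, such as OXA-1 and OXA-31, and process each set separately with her exact settings. The shortened labels point to OXA-4 only if they appear in its set and in none of the others.

Given that outcome, she can try combining them under OXA-4, with each read counted once and the original labels listed. OXA-4 remains the candidate even with few direct hits, and should not be swapped for the family's commonest member. Nor should she combine entries just for being related. OXA-5 and OXA-129, at about 94% identity, can both be abundant and both assemble.

I recommend proceeding with a revised table. Alleles get their own lines when backed by a complete gene or reads over their distinguishing sites, and the rest are ranked as families, annotated with any candidate that passed.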